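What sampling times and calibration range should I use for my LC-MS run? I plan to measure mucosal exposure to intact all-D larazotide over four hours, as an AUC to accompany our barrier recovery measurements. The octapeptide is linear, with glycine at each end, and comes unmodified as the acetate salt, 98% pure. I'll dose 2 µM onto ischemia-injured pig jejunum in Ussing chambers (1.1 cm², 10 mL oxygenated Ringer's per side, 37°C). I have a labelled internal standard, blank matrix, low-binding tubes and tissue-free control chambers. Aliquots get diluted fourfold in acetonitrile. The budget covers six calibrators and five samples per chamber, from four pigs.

Your 2 µM dose becomes 500 nM after fourfold dilution, which fixes the top of the curve. The bottom, and the timing, depend on how much peptide disappears. It is tempting to assume that an all-D peptide will barely decline, and so choose hourly samples and a narrow range.

But larazotide is GGVLVQPG, and glycine has no D form. The free N-terminal Gly-Gly is therefore chemically the same as in ordinary larazotide, and the C-terminal glycine is also uncapped. Neighbouring D residues may slow trimming considerably, but they don't guarantee protection against jejunal peptidases, and losing one glycine is enough to remove the molecule from your intact signal.

With only 1.1 cm² of tissue facing 10 mL, absorption and surface digestion should lower the concentration fairly slowly. Injured mucosa sheds cells and enzymes into the bath, however, so faster loss is a real risk. Hourly sampling could then overestimate the early AUC, while later samples fall below a narrow curve. Adsorption and chemical instability are already covered by your tubes and tissue-free chambers, and the internal standard and blank matrix handle ion suppression. Five 50 µL aliquots remove just 2.5% of the bath, so sampling itself hardly matters.

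An early-weighted schedule and a wide curve cost you little if the peptide proves stable, because a flat profile integrates well at almost any spacing. I would sample the mucosal bath at about 1 minute, once mixed, and then at 20, 60, 120 and 240 minutes, putting each aliquot straight into the acetonitrile and using the same times for the tissue-free chambers. Make the six calibrators in blank matrix at 20, 60, 200, 600, 1,400 and 2,500 nM and dilute them like the samples, giving 5 to 625 nM in the vial. That spans 1% to 125% of the dose, so anything below the curve contributes at most 80 nM·h, against 8,000 for no loss. Calculate each chamber's AUC with logarithmic trapezoids over declining intervals, and treat the pig as your replicate.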